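"The traces match, so the variant does nothing." That is the tempting verdict on two lines of cultured heart cells driven by the same electrical pacemaker. Left to beat by themselves, they may differ clearly in beat duration. The stimulus probably cuts short a voltage drift on which the difference depends.

Now picture fat cells crawling through a fly pupa, their actin marked with GMA-GFP. The images look normal, yet the reporter changes the cells' speed, for reasons nobody knows. You find out only by following their nuclei in animals with and without it.

So neither equal treatment nor a healthy appearance shows that a measuring tool has left things alone. Try that on a yeast experiment.

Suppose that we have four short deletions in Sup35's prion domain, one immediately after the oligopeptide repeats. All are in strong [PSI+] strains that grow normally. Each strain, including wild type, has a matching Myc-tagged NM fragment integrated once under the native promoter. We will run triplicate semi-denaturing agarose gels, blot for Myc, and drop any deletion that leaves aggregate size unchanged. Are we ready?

Notice that every lane depends on something acting within the living system, which can shift the very quantity we want. The fragment is our pacemaker, applied to all, and normal growth reassures us no more than those handsome actin images. For the deletion after the repeats, NM can cancel a slight enlargement, possibly through chaperone recruitment, and we would discard a real hit. For the other three, masking is only a suspicion.

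We cannot switch this tracer off as we would a stimulator, so we need additional strains. A matching fragment can hide a mutation even at one copy under its own promoter. Compare each deletion with wild type without NM, using Sup35 antibody and matched protein levels, and decide from those lanes. Where a tag is needed, place it between the M and C domains of matching full-length protein, and require it to preserve the direction and approximate size of the untagged difference.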